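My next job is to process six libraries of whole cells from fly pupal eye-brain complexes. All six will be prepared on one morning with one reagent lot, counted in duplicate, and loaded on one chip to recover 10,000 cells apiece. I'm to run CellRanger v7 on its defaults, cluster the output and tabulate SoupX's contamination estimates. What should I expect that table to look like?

People will ask about batch effects, but a shared morning, lot and chip leave little room for those.

The software, though, decides afresh for each library which observations are real, and then measures impurity within that selection. Whenever a selection takes in observations that are nearly pure background, the apparent impurity can rise without any change in the real material. Similar preparations could therefore get very different scores.

CellRanger can overshoot expected recovery by thousands of low-UMI barcodes. SoupX looks for markers in clusters where they don't belong, and an empty droplet would look almost wholly contaminated by that test. That is probably why overcalling can raise the estimate severalfold. I expect well-called libraries to lie around 0-10%, with any overcalled ones possibly far higher. I can't predict which, or whether there will be any. Accepting an inflated value would mean erasing real expression from that library.

I'll put the number of calls and a log-UMI histogram beside each entry. Where a surplus comes with a distinct lower peak, I'll rerun with `--force-cells=12000`, treating the 20% margin as a first guess. Some of the lower peak must stay in view, or I may be cutting into good cells and should try 14,000. Then I'll find the trough separately for each library and drop the barcodes below it, unless provisional clustering shows markers of their own. The table will report estimates from the retained, reclustered cells.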